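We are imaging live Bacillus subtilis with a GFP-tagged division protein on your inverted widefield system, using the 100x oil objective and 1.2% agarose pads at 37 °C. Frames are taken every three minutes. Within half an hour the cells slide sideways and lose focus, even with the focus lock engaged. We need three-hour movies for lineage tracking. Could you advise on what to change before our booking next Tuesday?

The most likely cause is the pad drying and shrinking, followed by thermal drift. The focus lock follows the coverslip, so it cannot correct for a moving pad or for sideways drift.

Please cast your pads in a Gene Frame, using 1.5% agarose in growth medium and a second slide to press them flat. Cut the agarose down to one or two strips about 5 mm wide, leaving the rest as an air reservoir, because B. subtilis stalls and lyses without oxygen. Add about 1 µL of dilute culture, let the liquid just disappear, and seal with a No. 1.5 coverslip. A spacer sealed with VALAP also works.

Have the enclosure at 37 °C for at least two hours beforehand, with the objective, stage insert and oil inside, and allow for this in your booking. Clamp the slide and let it settle for 15 to 20 minutes before setting the lock. Choose nearby fields along the middle of a strip and use a slow stage speed, since the oil can drag on the coverslip.

If you can, run a 30-minute test before Tuesday with fluorescent beads dried onto the coverslip. Cells moving together past stationary beads mean the pad is still shrinking, so check the seal. Beads and cells moving together point to temperature or mounting, while cells wandering individually mean the pad is too wet. If the beads lose focus after a full warm-up, we should check the lock itself.

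For the movie, start with only a few cells per field to delay crowding, and keep GFP excitation low, using phase contrast for tracking. Small residual shifts can be corrected with Correct 3D Drift in Fiji. If focus still wanders on the day, add software autofocus in transmitted light or take three planes 0.5 µm apart.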